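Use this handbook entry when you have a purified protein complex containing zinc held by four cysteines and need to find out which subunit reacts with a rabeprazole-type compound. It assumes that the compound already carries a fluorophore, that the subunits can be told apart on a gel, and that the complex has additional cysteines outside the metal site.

1. Prepare protein at 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5. Exclude reductants, which cleave the adduct, and chelators, which may disturb zinc.
2. Combine 10 µL with 10 µL of fresh 40 mM N-ethylmaleimide (NEM) before adding any probe. This order matters most. Free thiols otherwise strip the disulfide-linked label or shuttle it between subunits, which no later quench reverses.
3. Wait only 10 minutes at room temperature, because zinc shields its ligands well but imperfectly.
4. Add 10 µL of 3 µM probe without removing NEM. The zinc-bound cysteines still react, and NEM catches thiols freed as zinc leaves.
5. After 2.5 minutes, add non-reducing sample buffer and run the gel. Brief labelling limits exchange.
6. Include a control containing 2.5 mM EDTA with 1% SDS, which should be dark. Neither EDTA alone nor NEM is a negative control.
7. For each new protein, test 0, 1, 10 and 50 mM NEM and adopt the lowest giving crisp, selective labelling, since the benefit is not widely established. Avoid pretreatment for free-cysteine targets or readily alkylated sites.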